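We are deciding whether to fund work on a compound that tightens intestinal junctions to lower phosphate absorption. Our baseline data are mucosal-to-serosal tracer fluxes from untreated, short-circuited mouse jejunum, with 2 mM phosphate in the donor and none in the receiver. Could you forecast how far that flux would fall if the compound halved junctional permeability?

Most people would first halve the measured flux. That can greatly exaggerate the benefit, because sparse, saturated carriers may still supply much of it at 2 mM.

Before forecasting, put the same phosphate and tracer on the serosal side of matched tissue, with a phosphate-free mucosal bath and zero voltage. Diffusion is symmetric, so this reverse flux estimates the part your compound can affect. Predict a fall of half the reverse flux, or less if secretion or edge leaks contribute. Halving the total is justified only if both directions match.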